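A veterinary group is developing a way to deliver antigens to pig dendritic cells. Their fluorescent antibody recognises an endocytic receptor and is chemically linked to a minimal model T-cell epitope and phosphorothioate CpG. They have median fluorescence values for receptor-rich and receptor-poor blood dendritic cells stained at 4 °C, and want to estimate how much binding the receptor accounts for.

A cytometer counts label regardless of which part of the molecule holds it to the cell. Brightness therefore reflects background, antibody binding and any attachment through peptide or oligonucleotide. Cooling does not prevent those attachments, so total brightness can overstate targeting.

An excess of one free component competes with its own route. If U is the unblocked median, C the competed median and B the background, competition removes U − C from an available U − B. The blocked fraction is thus (U − C)/(U − B).

To obtain C for each population, preincubate for 15 minutes with unlabelled antibody at 100 µg/ml, unbiotinylated epitope at 15 µM or non-stimulatory phosphorothioate oligonucleotide at 5 µM, then add subsaturating conjugate. A molecule denied one attachment may hold by another, so combine competitors too, and do not expect the fractions to add up. A similarly loaded isotype reveals binding without receptor recognition.

Peptide binding is known here only from one mouse epitope, so the pig result could differ. If free epitope competes, move to a longer peptide or genetic antigen fusion, and recheck with CpG attached.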